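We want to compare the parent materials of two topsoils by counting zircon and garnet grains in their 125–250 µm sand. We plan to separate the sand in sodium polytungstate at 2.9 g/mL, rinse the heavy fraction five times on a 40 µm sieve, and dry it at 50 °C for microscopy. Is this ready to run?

Your plan repeatedly cleans a fraction and then treats what remains as representative. That goes wrong when some of the target can escape with the waste, because the count then favours whatever stays put. Soil carbon budgets suffer in just this way. Washing a heavy fraction after a sodium-based liquid mobilises organic matter, and three washes remove about a tenth of the soil's carbon.

For your counts to suffer, the grains would have to dissolve or pass through the mesh. Zircon and garnet are effectively insoluble in water, and your smallest grains are about three times the width of the openings. Any organic coating that washes off was never part of the count.

Yes, it is ready. Rinsing is the standard way to keep dried salt from crusting over mineral grains. Give them all five rinses, then dry, mount and count as planned.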